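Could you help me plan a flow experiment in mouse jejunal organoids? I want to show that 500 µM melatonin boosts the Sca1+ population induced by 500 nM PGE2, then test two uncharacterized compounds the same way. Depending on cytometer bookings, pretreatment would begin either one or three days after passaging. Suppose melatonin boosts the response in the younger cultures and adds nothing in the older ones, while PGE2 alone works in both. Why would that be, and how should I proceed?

That is the pattern you should expect. In mouse small intestinal organoids, melatonin enhances the PGE2 response when given on Day 1 and fails to when given on Day 3. PGE2 works at either age, so your positive control will pass even in a run that misses the enhancer.

Melatonin also raises the activity of YAP, a regulator of the revival state, on Day 1 but not Day 3. In practical experience, YAP activity climbs by itself for roughly 72 hours and then declines. Melatonin may only be able to sustain activity that is already under way, or older organoids may stop sensing it, perhaps by losing receptors. Which explanation holds, if either, is unsettled.

1. Book the cytometer around pretreatment on Day 1. Don't treat Day 2 as an equivalent slot.
2. Split one passage into vehicle, PGE2 alone, and each compound with and without PGE2. Include melatonin as your reference enhancer.
3. Pretreat, stimulate with 500 nM PGE2, and measure the Sca1+ fraction. Keep all controls the same age as the treated wells, because PGE2 alone acts more strongly early.
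4. Subtract vehicle from each value. Call enhancement when the combination's increase exceeds the two separate increases added together.
5. Repeat in three independent cultures. Expect less budding and growth with melatonin, which is reversible and brings no extra cell death.

Your two compounds could have their own timing. If either is only run late and fails, split a passage between Day 1 and Day 3 pretreatment with equal exposure times. At each age, run vehicle, compound, PGE2, compound plus PGE2, and melatonin plus PGE2. A difference between ages shows that timing matters without revealing why.

If neither age works, accept the negative for that dose and those ages provided Day 1 melatonin enhanced, and troubleshoot if it didn't. Otherwise, continue with whichever age gives enhancement.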